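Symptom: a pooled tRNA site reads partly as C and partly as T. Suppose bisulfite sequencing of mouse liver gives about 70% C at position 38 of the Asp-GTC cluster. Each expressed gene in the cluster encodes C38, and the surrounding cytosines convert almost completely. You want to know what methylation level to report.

A hasty analyst might take the mixed reads for mixed genes and discard a good measurement. That concern applies when a cluster contains expressed members encoding U at the site, since these dilute the signal and may be misread as C. Here all the expressed members encode C38, so the Ts are converted cytosines and the Cs are cytosines that resisted. The converted neighbours show that the treatment worked. Use C/(C+T) as it stands, with no dilution correction, and report about 70% m5C at position 38.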